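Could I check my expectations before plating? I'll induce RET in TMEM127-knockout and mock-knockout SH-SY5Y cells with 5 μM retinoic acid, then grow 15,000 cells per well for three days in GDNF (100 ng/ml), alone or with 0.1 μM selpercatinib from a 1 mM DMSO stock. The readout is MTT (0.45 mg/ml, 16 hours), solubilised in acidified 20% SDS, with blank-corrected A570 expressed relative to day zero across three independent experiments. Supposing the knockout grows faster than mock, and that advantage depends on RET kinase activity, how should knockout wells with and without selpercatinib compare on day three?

The step I'd look at hardest is the 16-hour MTT incubation, since a signal that plateaus could hide a growth difference. Assuming 100 μl per well, you supply about 110 nmol of MTT, enough for an absorbance of very roughly 5 if fully reduced. Wells reading in the usual range are therefore unlikely to have exhausted it. Individual cells may stop reducing MTT overnight as formazan accumulates, but more cells should still give more product. Some compression is plausible, but erasing the difference would require both groups to reach a ceiling, which is unlikely with slowly dividing, retinoic acid-treated SH-SY5Y cells over three days.

I also considered whether the treatment could lower the signal independently of RET. Your 10,000-fold dilution leaves only 0.01% DMSO, well below the levels that usually affect growth. Selpercatinib at 0.1 μM should substantially inhibit cellular RET, whereas nonspecific toxicity generally needs micromolar concentrations. Neither is a persuasive alternative explanation.

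On your supposition, knockout wells with selpercatinib should have a lower day-three A570, relative to day zero, than knockout wells with GDNF alone. If the whole advantage depends on RET kinase activity and inhibition is near complete, they should fall to about the level of the selpercatinib-treated mock wells. They can still finish above their day-zero value, because RET-independent growth can continue. Mock cells also express RET after retinoic acid and may drop somewhat, so the pattern to expect is a larger drop in the knockout, narrowing or closing the gap between the lines.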